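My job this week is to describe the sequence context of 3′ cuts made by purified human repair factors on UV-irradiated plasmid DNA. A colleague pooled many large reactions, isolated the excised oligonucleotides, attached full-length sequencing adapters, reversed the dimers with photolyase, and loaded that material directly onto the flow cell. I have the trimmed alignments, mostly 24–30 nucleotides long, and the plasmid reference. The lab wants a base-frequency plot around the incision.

Each read begins as an excised fragment, and its junction with the ligated adapter records the 3′ cut. That record can go wrong during library PCR. An enzyme such as KAPA HiFi can rescue an unligated fragment by priming where the insert looks like the beginning of the adapter. After trimming, the read falls short, and the lost bases masquerade as a downstream preference. With an amplified library, I would look for excess adapter-matching flanks at each length and, if I found them, remove those reads.

This material went from ligation and photoreversal straight to the sequencer. There was no library PCR to give an unligated molecule its missing adapter, and a molecule needs both adapters to form a cluster. I have no reason to filter on flanks, which would just erase real incisions.

I'll take the aligned 3′ ends as the cuts, orient the surrounding plasmid sequence by strand, and count bases at each position. For the background, I'll use plasmid positions similarly spaced from dipyrimidines, since damage is not uniformly distributed. Then I'll plot observed against expected frequencies.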